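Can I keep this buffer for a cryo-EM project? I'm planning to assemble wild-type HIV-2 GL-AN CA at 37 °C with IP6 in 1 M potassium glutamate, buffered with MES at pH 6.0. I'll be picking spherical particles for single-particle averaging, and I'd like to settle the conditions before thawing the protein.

**Best answer:** Yes. This protein causes trouble when people use NaCl, where it barely assembles, or want cones and tubes from glutamate below pH 7, where it makes mainly spheres. You already have glutamate and IP6, and spheres are your target, so pH 6.0 suits you. Raising it to 7 would favor shapes you don't intend to pick. Experience varies from lab to lab, so confirm the shapes on your routine screening grid, and go ahead with the buffer as written.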